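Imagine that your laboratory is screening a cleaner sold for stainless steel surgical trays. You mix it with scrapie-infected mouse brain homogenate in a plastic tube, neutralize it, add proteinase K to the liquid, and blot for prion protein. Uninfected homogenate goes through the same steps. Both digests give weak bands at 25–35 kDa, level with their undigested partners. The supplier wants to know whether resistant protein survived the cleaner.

Most people would repeat the digestion, and they would be right. Unshifted bands can represent resistant protein when the material was dried onto steel and digested in place. This material stayed in suspension, and even the uninfected sample kept its bands, so digestion was incomplete. Check whether leftover cleaner inhibits the enzyme, remove it if necessary, and titrate proteinase K until the uninfected lane is empty. Then look for the usual core at 19–30 kDa, some 6–8 kDa lower, using water-treated infected homogenate as your positive control.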